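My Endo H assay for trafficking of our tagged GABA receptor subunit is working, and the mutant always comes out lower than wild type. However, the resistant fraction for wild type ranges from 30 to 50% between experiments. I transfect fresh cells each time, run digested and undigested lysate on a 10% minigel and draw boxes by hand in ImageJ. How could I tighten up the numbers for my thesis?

I'd first standardize expression, since the amount of subunit made and the time since transfection both change how much sits in the ER. Seed counted cells within a narrow passage range, use one prep of each plasmid and harvest at a fixed time, say 48 hours. Try half or a quarter of your current DNA, topped up with empty vector. If you cotransfect partner subunits, premix them at a fixed ratio, because assembly governs ER exit.

To see how much scatter comes from measurement, rerun saved lysates from your highest and lowest experiments together, with duplicate digests. If they still read 30 and 50%, the variation arose in the cultures. If they converge, concentrate on the digest and blot.

For those, use a fixed amount, around 20 µg of protein, and confirm once that doubling the enzyme changes nothing. Denature gently and consistently, since boiling can aggregate these subunits. An 8% gel run longer should improve separation, and a PNGase F lane marks the fully deglycosylated position. Mature subunits can keep some sensitive glycans, so count partly shifted bands as resistant once you know digestion is complete.

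Use fluorescence or unsaturated camera exposures, checked against a twofold dilution series. In ImageJ, replace hand-drawn boxes with equal-width lane profiles and one rule for the baseline and the boundary between peaks, ideally blinded. Calculate resistant over resistant plus sensitive within the digested lane, so loading cancels. You can reanalyze your existing images this way today.

Some spread will remain, and 30 to 50% is quite ordinary for transient transfection. Always run wild type and mutant together, plot the paired values from four to six independent transfections, and report the mutant to wild type ratio with its confidence interval, using a paired t test on the log fractions. Your existing data may already be enough. A stable line is only worth making if you need a precise absolute value.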